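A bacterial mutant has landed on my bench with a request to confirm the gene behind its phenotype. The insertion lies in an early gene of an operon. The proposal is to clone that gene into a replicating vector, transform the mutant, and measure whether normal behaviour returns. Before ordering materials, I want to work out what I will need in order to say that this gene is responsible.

The position of the insertion matters most. If the gene were transcribed alone or came last, ordinary complementation would be enough. It would also be enough if the mutant made normal downstream RNA and protein. Here the later genes may be shut off.

It is tempting to think that a one-gene plasmid can only replace one protein. But it can bring back a downstream protein too. That is established for Cel48F in Clostridium cellulolyticum, with a single cipC insertion and plasmid. How often it happens elsewhere is unknown, so I must check my own strain.

My usual controls would pass regardless. Empty vector leaves both proteins missing, and hands-on experience is that all clones from independent transformations can show the effect. RNA is no substitute either. Two explanations, neither yet tested, are recombination that restarts the operon and stabilisation of a scarce downstream protein, and the latter need not alter RNA at all.

So antibodies go at the top of my order, and the work goes like this.

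1. I phenotype the wild type, mutant, empty-vector strain and complemented strain, and save material from those very cultures, including supernatant for secreted products.
2. I immunoblot equal loads for the relevant downstream proteins, making sure that I can detect small amounts.
3. If the phenotype recovers and only the wild type has those proteins, I credit my gene.
4. If one comes back with complementation, the rescue is confounded. I won't know the mechanism, and my gene may still matter.
5. In that case I look for an equally polar allele that retains my gene's relevant function. Others have used this approach, though its merits against alternatives are unmeasured. Normal behaviour would argue against downstream loss as the sole cause and support my gene.
6. If there is no such allele, I try removing the downstream genes from the mutant and complement again. Recovery shows that my gene works without them. No recovery leaves open that both are required.

I will sign off on the gene only after clear blots or that independent evidence.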